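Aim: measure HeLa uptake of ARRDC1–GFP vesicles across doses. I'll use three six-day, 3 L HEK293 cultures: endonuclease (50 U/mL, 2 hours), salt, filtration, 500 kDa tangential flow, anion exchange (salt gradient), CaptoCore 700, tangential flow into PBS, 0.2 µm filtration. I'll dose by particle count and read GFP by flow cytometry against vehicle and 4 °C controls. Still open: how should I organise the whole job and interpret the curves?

My first question is whether purification could damage the vesicles enough to suppress uptake. Small vesicles generally tolerate controlled tangential flow and brief salt exposure, and they finish in PBS. Flattening the curve would take widespread rupture or surface stripping, whereas I mainly expect lost yield, which dosing by final count accommodates.

Surface-bound GFP could also resemble uptake, but washing, trypsin harvesting and the 4 °C control address that reasonably well.

So I'd proceed, treating the three cultures as independent lots. I'd record harvest viability, track particle and GFP recovery through each step, and measure final size and GFP-positive fraction before freezing single-use aliquots. A pilot would set the range, perhaps 10^2 to 10^6 particles per cell. I'd then run half-log doses from every lot with fixed cell number, volume and exposure, say four hours, alongside matched vehicle and cold controls.

For live single cells, I'd plot background-subtracted median GFP and percentage positive against dose. I expect both to rise, with much less signal at 4 °C, and I'd read that difference as temperature-dependent uptake. Percentage positive can plateau while uptake per cell still climbs, so I'd fit saturation only if intensity also levels off. The curves measure retained internalised GFP, and demonstrating cytosolic delivery would need a functional cargo.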